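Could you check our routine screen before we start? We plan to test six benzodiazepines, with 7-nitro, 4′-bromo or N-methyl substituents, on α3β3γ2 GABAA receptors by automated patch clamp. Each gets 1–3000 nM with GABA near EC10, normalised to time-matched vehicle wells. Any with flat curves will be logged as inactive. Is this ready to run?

Most people would worry about rundown, but your time-matched wells cover that. My concern is that you judge each compound by one combined response, in which contrary effects can erase each other. Evolutionary biologists meet this when one estimate of selection for a group of species hides weakening in one lineage behind strengthening in another.

Your current merges potentiation at the classical benzodiazepine site with any inhibition elsewhere, so an active compound could be logged as dead. Some 4′-halogenated compounds probably behave this way at α1β2γ2. For your subtype it is only a suspicion, strongest for the 4′-bromo analogues.

Add a step for every flat compound: repeat the whole curve in 3 µM flumazenil to block the classical site, in at least four independent experiments. Normalise to GABA plus flumazenil, and look for a concentration-dependent fall whose plateau's confidence interval excludes 1.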